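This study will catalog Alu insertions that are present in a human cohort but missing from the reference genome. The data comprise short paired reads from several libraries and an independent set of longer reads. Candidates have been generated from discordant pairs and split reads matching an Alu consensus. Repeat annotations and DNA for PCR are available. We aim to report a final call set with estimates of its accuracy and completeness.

Candidates arise whenever uniquely placed sequence is linked to Alu-like sequence. New insertions create that link, but so do 7SL RNA loci, which share ancestry with Alu, and unusually sized fragments reaching into reference Alus. A small Alu-only pad admits both artifacts.

We will therefore reject all candidates within 200 bp of 7SLRNA annotations, which are classed as srpRNA. Pair-only calls must also lie more than one fragment length from any reference Alu, using an upper percentile of the measured library distribution, and have at least two supporting fragments per side. Uniquely anchored long split reads will exempt a call from this wide mask because their placement is independent of fragment length. Unrelated repeats will remain unmasked.

These widths are provisional. We will adjust them using candidate density by distance and evidence type, recording losses of known insertions.

PCR on random calls will estimate each method's false discovery rate, with gene-interrupting calls tested separately to expose rare artifacts. Each method's sensitivity will be its recovery of the other's validated calls, combined as 1 − (1 − s1)(1 − s2).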